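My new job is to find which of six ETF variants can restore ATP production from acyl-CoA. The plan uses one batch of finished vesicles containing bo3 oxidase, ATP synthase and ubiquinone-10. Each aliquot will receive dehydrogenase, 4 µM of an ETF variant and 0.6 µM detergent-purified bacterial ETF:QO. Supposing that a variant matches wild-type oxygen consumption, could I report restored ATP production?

I would be claiming rescue of an endpoint from recovery partway towards it. That tends to inflate success, since everything beyond the marker goes unexamined. I am reminded of Pseudomonas mutants that look self-sufficient because they clear milk agar, while depending on neighbours for another enzyme needed to live on the protein.

Oxygen consumption is my cleared agar, and a proton-tight membrane is the other necessity. A matching trace would show that the variant carries electrons. I could still end up announcing rescue in an assay where even wild type makes no ATP.

The order of assembly makes that a real prospect. ETF:QO added to finished vesicles compromises ATP synthesis at 0.5 µM and above, probably because protons leak. I cannot borrow confidence from NDH-2, which works when added at 1 µM.

I will instead incorporate 120 µg ETF:QO with 200 µg synthase and 35 µg oxidase per 4 mg lipid before removing the cholate. Vesicles made with and without ETF:QO should then give similar ATP from NDH-2 and NADH. Once that is confirmed, I will score each variant against wild type by acyl-CoA-driven ATP that disappears with gramicidin.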